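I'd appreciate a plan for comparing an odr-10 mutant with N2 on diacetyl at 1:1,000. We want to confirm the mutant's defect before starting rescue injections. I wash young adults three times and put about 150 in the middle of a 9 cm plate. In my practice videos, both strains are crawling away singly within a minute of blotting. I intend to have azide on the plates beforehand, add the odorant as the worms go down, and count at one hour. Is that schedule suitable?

Your schedule is suitable. Presenting odor immediately becomes unfair when one strain is held up at the start. Touch-insensitive mec-4 worms, for example, clump for about 15 minutes after washing, and need time to separate before the gradient is made. Your videos show both strains leaving individually within a minute, so they meet the same gradient and a waiting period has nothing to correct.

Mark two spots on opposite sides of each unseeded plate, equally far from the center, and put 1 µL of 1 M sodium azide on each. Add the worms, blot the excess liquid, and spot 1 µL of diluted diacetyl on one mark and 1 µL of solvent on the other. Close the lids and leave the plates at about 20°C for an hour.

Calculate the usual index, (worms at odor − worms at control) / total worms, for each plate. Run the strains side by side on several days and treat plates as your replicates. Include plates with solvent on both marks, which should score near zero.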